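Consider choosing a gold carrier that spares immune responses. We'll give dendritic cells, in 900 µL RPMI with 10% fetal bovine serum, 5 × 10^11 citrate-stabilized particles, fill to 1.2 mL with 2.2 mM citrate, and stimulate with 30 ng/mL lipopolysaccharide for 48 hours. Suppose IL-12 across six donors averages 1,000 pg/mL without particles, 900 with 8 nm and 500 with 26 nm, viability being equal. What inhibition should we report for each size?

We can do the arithmetic first: 900 against 1,000 is a 10% drop, and 500 against 1,000 is a 50% drop. Now we ask whether anything undermines attaching those numbers to these particles.

Citrate-stabilized gold aggregates in salt solutions, so might the cells be seeing clumps? For the size labels to mislead, much of the gold would have to aggregate before acquiring a protective coat. Here it enters medium that already contains serum, with roughly 3 mg/mL protein after dilution. Even the 26 nm particles offer only about 10 cm² of surface, which a few micrograms of protein can cover, and we have about a thousand times that. Rapid coating should keep them largely dispersed. The same coat makes substantial adsorption of lipopolysaccharide or IL-12 unlikely.

The vehicle also deserves a look, because we dilute the medium by a quarter and add about 0.55 mM citrate. That may shift absolute secretion, but every well is filled to the same volume, including the particle-free control, so it should not create the difference. Equal viability likewise argues against simple cell loss.

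Then we have the meaning of dose. At equal particle number, the 26 nm wells contain about 34 times the gold and 11 times the surface area, with roughly 74 µg/mL against 2.2 µg/mL. This leaves our percentages intact, but we cannot attribute the difference to diameter alone or assume the same ranking at equal mass.

We should report 10% inhibition for 8 nm and 50% for 26 nm, at 5 × 10^11 particles per 1.2 mL, with the mass concentrations alongside. The paired donor values will tell us whether the 10% is distinguishable from zero. At this particle number, the 8 nm carrier better spares the IL-12 response.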